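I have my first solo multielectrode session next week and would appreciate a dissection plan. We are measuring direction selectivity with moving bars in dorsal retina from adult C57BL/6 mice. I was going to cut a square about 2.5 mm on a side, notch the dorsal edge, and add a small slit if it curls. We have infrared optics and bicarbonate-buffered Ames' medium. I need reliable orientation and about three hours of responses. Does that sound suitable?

Yes, use the notched square. Outline becomes a concern in chick retina, and plausibly in other birds, where corners and small injuries can provoke spreading depression that suppresses the whole piece. Your tissue is from mice, which do not normally need rounded pieces, and a clear landmark is valuable for direction measurements.

1. Dark-adapt the animal for at least an hour. Meanwhile, equilibrate the Ames' medium with 95% oxygen and 5% carbon dioxide.
2. Euthanise under your approved procedure in dim red light. Mark the dorsal side of each eye before removing it, and note whether it is left or right.
3. Under infrared, open the eye in oxygenated medium and remove the cornea and lens. Carry the dorsal mark into the retina with a small cut.
4. Separate the retina from the pigment epithelium and clear the vitreous thoroughly, since remnants prevent good electrode contact.
5. Cut your square from the dorsal half with sharp scissors. Put the notch off-centre on the dorsal edge, so that you can tell if the piece flips.
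6. Transfer it in fluid and lay it ganglion-cell-side down, touching only the margin. Add a short relief slit if an edge lifts.
7. Secure it gently with your usual membrane or harp. Record the notch position relative to the electrodes, and check how the optics rotate or mirror the stimulus.
8. Perfuse with oxygenated medium at about 34 °C and let it settle for roughly 30 minutes.
9. Confirm responses to full-field flashes, then present bars in eight directions in shuffled order, with several repeats.
10. Repeat the flashes at the end to check stability, and convert preferred directions into retinal coordinates using the notch.

If signals are weak, look first for leftover vitreous, poor contact, inadequate oxygenation or stray light during dissection.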